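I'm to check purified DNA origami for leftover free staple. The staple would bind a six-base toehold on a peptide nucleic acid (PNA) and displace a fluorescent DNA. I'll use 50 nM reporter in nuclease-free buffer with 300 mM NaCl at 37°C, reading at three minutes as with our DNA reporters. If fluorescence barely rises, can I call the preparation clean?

Digestion of the staple is the obvious worry, but these are purified components in nuclease-free buffer. What bothers me is a waiting time inherited from a different material. Such settings assume that the newcomer responds like the original. A chamber temperature that gives one mouse strain a controlled fever overheats another, possibly because it is more active.

My changed strain is the PNA. If it reacts slowly, leftover staple will look like no staple, and I'll pass a dirty preparation.

And it is slow under these conditions. Whereas DNA toeholds saturate near six bases, PNA toeholds keep gaining through ten, and even then only approach 10⁵ M⁻¹s⁻¹, tenfold below DNA. So a flat reading proves little. I'll order ten bases, expect 90% signal in roughly 8 to 26 minutes, and record for at least an hour beside a sample spiked with a known amount of staple.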